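Ribosome-stalling drugs are meant to hold ribosomes and their partner proteins in place until an antibody assay can detect the pairs. Yet a strong or lengthy dose can reduce the signal, probably because the cell reacts by halting the start of translation.

Washing cultured astrocytes into serum-free saline is meant only to ready them for calcium imaging. Within minutes, however, the responses of an APOE3 line climb to match those of an APOE4 line, probably through loss of lipoproteins, and a real difference disappears.

In both, living cells react to the preparation, and the reaction is recorded as their nature.

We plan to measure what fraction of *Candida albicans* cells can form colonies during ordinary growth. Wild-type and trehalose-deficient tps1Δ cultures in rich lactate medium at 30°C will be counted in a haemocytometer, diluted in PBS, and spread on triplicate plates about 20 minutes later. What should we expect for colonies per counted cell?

Here too, live cells enter new surroundings just before being judged, and strains that tolerate the move unequally will be misrepresented.

| Part | Ribosomes | Astrocytes | Yeast |
|---|---|---|---|
| Preparation | Harsh drug dose | Saline wash | PBS dilution |
| Reaction | Probable initiation arrest | Larger APOE3 peaks | Mutant death |
| False reading | Little association | No genotype effect | Many dead cells in culture |

Expect the mutant to score too low. The astrocytes recover when serum returns, but dead yeast cannot, so this loss has to be prevented.

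Lactate-grown tps1Δ cells lose viability within 20 minutes in PBS, apparently from hypoosmotic shock. Dividing by an untreated sample in later stress experiments need not cancel that loss. First dilute each strain into PBS, fresh medium and 1 M sorbitol, hold for 20 minutes, and compare each count with that from medium. Unless sorbitol gives poor recovery, use it for every dilution of both strains, and plate promptly.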